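A microbiologist could reasonably take the dark masses in a culture well for biofilm. But when viruses burst bacteria, even mutants unable to make biofilm matrix can clump, possibly pushed together by released polymers. Counting those clumps hides the mutants' defect. Any measurement based on appearance can be padded by lookalikes in this way.

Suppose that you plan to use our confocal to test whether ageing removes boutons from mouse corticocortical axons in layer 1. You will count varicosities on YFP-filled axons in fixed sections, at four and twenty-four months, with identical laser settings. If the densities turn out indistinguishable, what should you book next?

More confocal time would only repeat a measurement of shape, in which impostors can make up for missing targets. Hollow or mitochondria-only swellings are the counterpart of the matrix-free clumps. If old axons had more of them, you could overlook real synapse loss. That age effect is only a possibility, and laboratories differ on how well swellings track synapses, so test your own material.

Varicosity counts can include non-synaptic swellings and also miss synapses on the shaft. Neither a size cutoff nor a published factor reliably repairs them. Book correlated volume electron microscopy for both ages, with blocks at least 40–50 µm on each side and vessels labelled for alignment. Determine what fraction of varicosities are synaptic and what fraction of presynaptic sites the confocal detects. Multiply each group's raw density by the first, divide by the second, and carry both uncertainties into the comparison.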